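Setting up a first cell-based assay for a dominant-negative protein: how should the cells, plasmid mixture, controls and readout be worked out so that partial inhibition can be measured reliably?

I'd titrate the dominant negative against a fixed, subsaturating amount of wild type, because excess wild type or a saturated readout hides partial inhibition. HEK293T cells are a good start if they support the pathway with little endogenous activity. Otherwise, use a knockout or a line where the pathway works.

First titrate wild type alone and choose a dose giving about half the maximum signal, ideally tenfold above background. Then add mutant at 0.3, 1, 3 and 10 times that dose, using the same promoter. Per 96-well, try 5 ng wild type, 30 ng pathway firefly reporter and 3 ng Renilla, with mutant and empty vector making 100 ng. Premix the DNAs before adding lipid so they enter the same cells.

Include reporter alone, each protein alone and a known inhibitor if available. Matched doses of an unrelated protein reveal competition for expression, while an interaction-defective mutant tests specificity. Blot with different tags to check that wild-type levels hold steady.

Read at 24 hours, in triplicate on three separate days, and report background-subtracted activity relative to wild type alone. Watch raw Renilla too, since changes distort the ratio. If transfection is patchy, use a fluorescent reporter and flow cytometry, gating on transfected cells.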